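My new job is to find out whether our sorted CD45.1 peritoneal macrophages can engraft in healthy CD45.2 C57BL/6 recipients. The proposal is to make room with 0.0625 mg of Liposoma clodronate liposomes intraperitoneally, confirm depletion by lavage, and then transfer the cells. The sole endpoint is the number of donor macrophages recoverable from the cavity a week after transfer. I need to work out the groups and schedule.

Does it matter here that the liposomes act beyond the cavity? Most Kupffer cells will be gone a day after this dose, and TIM4-negative cells will take their place. If we were going to attribute a physiological change to cavity macrophages, I would need liver and omentum samples and an independent test of that attribution. Our endpoint, though, is donor cells in the cavity. Finding them there demonstrates engraftment whatever has happened in the liver, so lavage will do.

First, I will give each recipient 0.0625 mg in 250 µl PBS intraperitoneally. That clears the resident macrophages without an obvious neutrophil influx, so I see no reason to go higher.

Second, I will include three extra dosed mice and three given PBS, and lavage them at 24 hours. I want absolute counts of F4/80-high macrophages to confirm that our vial works before we commit any donors.

Third, eight days after dosing, I will sort the CD45.1 cavity macrophages, check their viability and inject 150,000 into each recipient's peritoneum. Transfers of 100,000 to 200,000 cells engraft on that schedule. One depleted mouse will receive buffer alone to show the background in the donor gate.

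Fourth, a week after transfer, I will wash every cavity with the same volume and record how much comes back. The panel needs a viability dye, CD45.1, CD45.2, CD11b and F4/80, with counting beads in each tube. The congenic markers will separate donor cells from any host macrophages present by then.

Finally, I will report live donor macrophages recovered per mouse, along with their share of all cavity macrophages. That answers the question I was given. I will order the recipients and run the proposal with lavage as its only depletion check.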